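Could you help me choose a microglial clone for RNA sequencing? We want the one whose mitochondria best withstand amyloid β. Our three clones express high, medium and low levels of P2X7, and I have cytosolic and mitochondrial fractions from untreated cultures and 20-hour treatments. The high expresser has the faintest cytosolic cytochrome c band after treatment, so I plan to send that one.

A cytosolic band reflects release minus whatever has since disappeared. P2X7 appears to promote cytochrome c export in microvesicles, so your faintest clone could be releasing the most.

Blot your mitochondrial fractions and normalize cytochrome c to VDAC, provided VDAC stays constant. Calculate 100 × (1 − treated/untreated) within each clone, and choose the smallest reproducible loss.

Export is not firmly established, so test it in your repeats, even if LDH is low. Clear the medium at 800 × g, collect vesicles at 10,000 × g, and measure their cytochrome c.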